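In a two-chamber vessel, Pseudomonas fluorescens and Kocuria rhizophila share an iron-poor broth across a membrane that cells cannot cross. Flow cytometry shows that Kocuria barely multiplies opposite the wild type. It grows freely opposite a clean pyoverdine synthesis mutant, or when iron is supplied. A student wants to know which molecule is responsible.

The usual approach is to name the mutant's missing product, but that overlooks anything else lost with it.

Question 1. Why does the iron result not settle the matter?

Iron and the deletion switch off the same pathway. A separate antimicrobial that needs its enzymes or signals would vanish both times. How often this happens is unknown.

Question 2. Which experiment matters most?

Replace the producer with HPLC-checked pyoverdine at doses spanning the concentration measured in the Kocuria chamber. Keep the broth and counting method unchanged, and include solvent and iron-saturated controls. Name pyoverdine only if realistic doses match the wild type's effect and the activity stays with it when the culture is fractionated. Loss of activity on iron loading then points to iron withholding.

Question 3. How else could the student challenge the assignment?

She could measure pyoverdine and inhibition across other mutants and iron-poor media, testing all extracts in one broth. Abundant pyoverdine with normal Kocuria counts would suggest that it is insufficient. She should then assay all fractions of an active culture, including the most hydrophobic.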